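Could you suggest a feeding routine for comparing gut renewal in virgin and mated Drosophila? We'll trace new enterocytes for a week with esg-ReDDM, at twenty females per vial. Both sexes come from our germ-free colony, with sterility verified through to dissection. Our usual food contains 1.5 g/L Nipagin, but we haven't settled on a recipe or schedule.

Your treatment alters the housing as well as the animal, since only mated females fill their food with larvae. Such a difference can leave controls under a stress that imitates the treatment. In ordinary stocks, virgin vials can grow microbial slime, probably because nothing churns the surface. That raises virgin renewal and can conceal the response to mating.

But slime needs living microbes, and your vials have none. Doubling Nipagin to 3 g/L, as one might for filmed food, would gain you nothing. Use your usual recipe, prepared sterile, from one batch. Transfer both groups aseptically on your normal schedule, and estimate the mated/virgin ratio with vials as replicates.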